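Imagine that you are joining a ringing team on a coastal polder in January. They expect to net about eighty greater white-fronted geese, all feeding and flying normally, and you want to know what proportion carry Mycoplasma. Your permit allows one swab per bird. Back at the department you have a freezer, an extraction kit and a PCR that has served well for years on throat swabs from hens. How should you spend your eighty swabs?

Take every one from the cloaca. Hens have taught us to look in the airways, but goose mycoplasmas such as M. anserisalpingitidis favour the cloaca and reproductive tract, in healthy wild birds as well as on farms. You might find roughly three quarters positive there and only a few percent in the throat. No PCR can amplify what the swab never collected.

Ease a sterile synthetic swab 1–2 cm into the vent and turn it against the lining. Keep it cool in PCR-compatible medium, and freeze it that day at −20 °C or below. Run a genus-specific 16S rRNA PCR, with an internal amplification control because faeces can inhibit the reaction. Then report positives over birds tested, naming the host species and swab site.

The evidence is limited and comes mostly from shot birds, so trust the direction more than my round figures. If you can obtain fresh hunted carcasses, check it yourselves by swabbing both ends and counting the birds positive at only one.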